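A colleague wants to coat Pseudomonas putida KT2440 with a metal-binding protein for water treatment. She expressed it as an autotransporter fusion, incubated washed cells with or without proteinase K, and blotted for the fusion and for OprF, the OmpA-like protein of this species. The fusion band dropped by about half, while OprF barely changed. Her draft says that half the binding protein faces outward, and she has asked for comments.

Reprobe those same samples for a soluble, protease-sensitive periplasmic protein such as SurA. The claim depends on whether the fusion fell clearly further than that marker.

A difficult fusion can weaken the envelope and let protease reach internal protein. In E. coli, OmpA can look nearly intact while almost half the SurA disappears, so a halved fusion band is compatible with no display. The evidence covers few constructs in one strain, and you will need the soluble marker to learn whether OprF misleads similarly. Empty-vector cells cannot show damage caused by the fusion.

Divide treated by untreated signal for the fusion (F) and the marker (S). If they agree within replicate variation, write that exposure was not demonstrated. If F is clearly lower, 1 − F/S gives a rough, unvalidated estimate that assumes equal loss of internal fusion and marker. Confirm by staining unpermeabilized cells alongside displayed and periplasmic controls. Until the marker is measured, the draft should call exposure undetermined.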